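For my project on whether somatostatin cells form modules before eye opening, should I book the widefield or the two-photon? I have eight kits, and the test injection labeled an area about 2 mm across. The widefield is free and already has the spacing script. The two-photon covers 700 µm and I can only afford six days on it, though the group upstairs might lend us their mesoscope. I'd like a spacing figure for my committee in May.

Book the widefield. Assuming you're imaging calcium activity in ferret visual cortex, expect any modules to be roughly 0.7 to 1 mm apart, so the 700 µm two-photon field would hold one cycle at most and couldn't give you a spacing.

Your real limit is the 2 mm label, which spans only two or three cycles. That can show patchiness, but gives a shaky spacing. I'd plan it this way.

- Widen the label to 3 or 4 mm in any kits not yet injected, using three to five sites about 1 mm apart. Allow the expression time that worked in your test, typically one to two weeks.
- Pilot two kits and keep six for the main series. Somatostatin cells are sparse, so confirm that the signal is bright enough, and check specificity by staining.
- Record 30 to 60 minutes of spontaneous activity at about 15 Hz, keeping age and sedation consistent, since deep anesthesia suppresses events.
- Measure the distance between peaks in seed correlation maps, with one value per kit. Test the script on simulated patterns inside your label's outline, including pure noise, because bandpass filtering can create apparent modules.
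- If the script uses wavelets, it can return a plausible, consistent spacing without any modules, apparently by fitting the outline. Run a uniform map through each kit's outline, or a smooth falloff with matched noise if the script subtracts the mean. Report spacing only if patches visibly repeat and the estimates differ from these controls in a paired test. A match leaves spacing unestablished, though modules could still exist.

Then use two or three of your two-photon days on the best kits, aligned to the widefield maps by the vessels. That shows whether neighboring cell bodies really are more correlated than those 300 to 400 µm apart, which widefield can't separate from neuropil. Keep the other days in reserve.

Ask about the mesoscope now, but don't let May depend on it. If it's a two-photon system covering several millimeters, it gives you cells and spacing together, and becomes the better choice if the widefield pilot is too dim. If you mean anatomical clustering of the cells, map them in tangential sections instead.

For the committee, aim for an example map, each kit's estimate beside its control and one cellular panel. If the kits are all injected already, report nearest-peak distances where patches are clear and call them preliminary.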